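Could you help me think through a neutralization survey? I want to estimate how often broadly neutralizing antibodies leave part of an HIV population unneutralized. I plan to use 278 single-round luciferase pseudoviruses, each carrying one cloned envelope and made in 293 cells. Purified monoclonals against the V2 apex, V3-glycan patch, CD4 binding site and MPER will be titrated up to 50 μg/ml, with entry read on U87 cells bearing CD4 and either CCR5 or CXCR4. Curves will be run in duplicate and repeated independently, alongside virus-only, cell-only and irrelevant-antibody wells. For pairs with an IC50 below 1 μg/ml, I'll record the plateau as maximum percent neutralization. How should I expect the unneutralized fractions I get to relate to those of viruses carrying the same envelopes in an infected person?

Let's start with why a cloned envelope would plateau at all. Its virions share a sequence but differ in glycan occupancy, glycan processing and trimer conformation, so some can escape an antibody. With IC50 below 1 μg/ml and titration to 50 μg/ml, we should usually reach the plateau, although shallow curves that are still rising give only a lower bound on maximum neutralization.

Could 293 cells be creating the resistant fraction? Producer cells do influence glycans, particularly relevant for V2 apex and V3-glycan antibodies. But for our plateaus to be mainly artifacts, T cells would have to make nearly uniformly sensitive virus. Much of the heterogeneity comes from Env's own crowded glycan shield and flexibility, which persist in T cells. Virus grown in primary cells also tends to be harder to neutralize, so we have little reason to expect the resistant fraction to disappear.

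We should therefore expect incomplete neutralization to carry over to the same envelopes in a person, with broadly comparable and sometimes larger resistant fractions. The survey is a reasonable guide to its frequency and to differences among antibodies, though individual plateaus can shift either way and won't translate directly into the percentage escaping in vivo.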